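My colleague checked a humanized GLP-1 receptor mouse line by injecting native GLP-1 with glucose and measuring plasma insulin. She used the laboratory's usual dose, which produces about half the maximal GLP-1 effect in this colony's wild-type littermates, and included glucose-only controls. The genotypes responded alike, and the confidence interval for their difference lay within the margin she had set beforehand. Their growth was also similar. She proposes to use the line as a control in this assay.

Her conclusion is sound, and she can proceed. Matching responses are uninformative when the agonist dose sits on the plateau of the dose-response curve. There, a receptor that needs much more hormone can still deliver nearly the full effect, and many customary doses are that high.

Hers gives about half the maximum in wild-type littermates, so it lies where a loss of sensitivity would show. Under the model response = maximum × dose/(dose + ED50), with ED50 the half-maximal dose, a fivefold potency loss would lower her response from one half of maximum to one sixth. The humanized mice would have shown only about a third of the wild-type effect.

The rest of the work supports the ordinary reading. She used a hormone that mice make, accounted for the effect of glucose alone, and judged similarity against a preset margin. She has no need to repeat the experiment at a lower dose. She should report the dose, its position on the wild-type curve and the confidence interval, and describe the line as responding normally in this assay.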